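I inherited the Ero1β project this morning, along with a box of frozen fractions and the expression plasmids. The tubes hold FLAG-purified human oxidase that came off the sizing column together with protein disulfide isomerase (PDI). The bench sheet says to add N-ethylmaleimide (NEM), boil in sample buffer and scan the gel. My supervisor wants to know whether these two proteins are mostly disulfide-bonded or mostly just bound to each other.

I should make the PDI Cys400-to-alanine complex and run it beside the wild type before calling anything noncovalent. Cys400 is the resolving cysteine. It seems to be hidden from NEM until SDS opens the protein, when it can destroy the very bond I want to count. A largely linked preparation could then look largely unlinked, and extra NEM or a longer wait would not rescue it.

First I'll get the molar ratio from a reducing lane, since that tells me how much is associated whatever happens to the bond. Both complexes will then get 20 mM NEM for 10 minutes at room temperature, followed by nonreducing SDS buffer and 5 minutes at 95°C. With matched loads, I'll take linkage as 1 − (nonreduced ÷ reduced oxidase monomer signal).

If the ratio is near 1:1 and the mutant shows far more linked complex at the same gel position, I'll suspect cleavage in the tube. I'll hand over all three numbers, marking the wild-type one "at least." The mutant could preserve a normally fleeting bond, so I can't present it as the true occupancy.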